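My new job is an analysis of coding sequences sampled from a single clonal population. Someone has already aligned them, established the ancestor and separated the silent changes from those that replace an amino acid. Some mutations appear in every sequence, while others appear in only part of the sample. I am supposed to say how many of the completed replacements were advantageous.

The standard first move is to take the replacement-to-silent polymorphism ratio, R = PA/(PS + 1), at 15–75% derived frequency, then subtract R times silent divergence from replacement divergence. But clonal sweeps fix slightly damaging mutations too, and I would be discarding the near-fixed variants that expose them, probably overstating adaptation.

So I need the regime first. If R is clearly higher among rarer variants and the standard estimate is positive, I will admit all unfixed variants at 15% or above. Dominant clonal interference would favour 15–75%, while dominant background selection could leave both answers much too low. I will report both.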